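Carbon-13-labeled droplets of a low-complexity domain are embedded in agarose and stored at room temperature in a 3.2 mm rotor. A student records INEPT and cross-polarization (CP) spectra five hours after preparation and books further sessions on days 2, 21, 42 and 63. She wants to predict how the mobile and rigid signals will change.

**Should her first CP spectrum be empty?**

Not necessarily, because solid can develop within hours.

**Why shouldn't she draw INEPT falling as CP rises?**

INEPT reflects motion as well as amount. After a slight dip, its peaks can grow and narrow for weeks, even once CP is steady, probably because the leftover liquid protein tumbles faster. Each signal needs its own prediction.

**Can she count on that pattern?**

No, results elsewhere are mixed. She should track areas, linewidths, and proton and carbon T2 through day 63 to see whether slower relaxation accounts for any increase.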